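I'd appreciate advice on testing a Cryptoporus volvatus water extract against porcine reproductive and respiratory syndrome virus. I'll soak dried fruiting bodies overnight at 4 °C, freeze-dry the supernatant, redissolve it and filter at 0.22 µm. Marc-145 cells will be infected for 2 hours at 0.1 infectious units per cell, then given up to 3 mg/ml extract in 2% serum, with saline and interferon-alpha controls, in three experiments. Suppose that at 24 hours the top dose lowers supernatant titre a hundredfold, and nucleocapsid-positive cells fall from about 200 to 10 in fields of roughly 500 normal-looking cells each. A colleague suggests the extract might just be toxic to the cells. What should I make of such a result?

Toxicity is a reasonable question for a crude extract at 3 mg/ml, since dying cells make little virus. To explain this result, though, cell loss would have to be enormous. Treated and control fields both hold roughly 500 normal-looking cells, while the infected fraction falls from about 40% to 2%. Even selective loss of the 190 missing positive cells should have visibly thinned the monolayer. Cell death therefore cannot plausibly account for the hundredfold drop.

A subtler possibility is that intact cells have slowed their metabolism or protein synthesis. Appearance cannot exclude this, but the impairment would need to be severe to cut antigen-positive cells twentyfold, and nothing described points to it. An ATP assay on uninfected cells, at the same doses in 2% serum for 24 hours, would put a number on the margin.

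Extract carried into the titration could also inhibit the indicator cells' infection. Serial dilution greatly reduces that exposure, and carry-over cannot explain the staining in the original monolayer, which agrees with the titre.

The result should be read as real inhibition of PRRSV in Marc-145 cells, with toxicity an unlikely explanation. Since the extract was added after infection and 24 hours allows secondary spread, it could act on replication, release or later rounds of entry. The useful next steps are EC50 and CC50 values, a time-of-addition experiment and confirmation in porcine alveolar macrophages.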